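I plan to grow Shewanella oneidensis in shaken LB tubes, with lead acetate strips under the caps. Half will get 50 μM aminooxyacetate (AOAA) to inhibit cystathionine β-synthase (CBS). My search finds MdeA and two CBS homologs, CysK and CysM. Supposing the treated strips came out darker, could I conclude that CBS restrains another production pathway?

You would be identifying an enzyme by a drug's reputation. Drugs also reach related or coupled processes, whose effects then get the wrong name. Streptomycin, given to leaves to stop photosynthetic repair, also slows removal of a protective pigment, possibly as a response to the stalled repair.

Your signal could likewise build up through slower removal. Those homologs are cysteine synthases, which consume sulfide and need the cofactor AOAA attacks. You would be inventing a regulatory pathway for something a blocked sink could explain.

So no: AOAA raises H₂S in this system, most likely by inhibiting CysK while MdeA keeps producing. Deleting cysK raises it too. Compare wild type, the deletion and its complemented strain, each with and without AOAA, using methylene blue normalized to density. If CysK is the target, AOAA should add little in the mutant.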